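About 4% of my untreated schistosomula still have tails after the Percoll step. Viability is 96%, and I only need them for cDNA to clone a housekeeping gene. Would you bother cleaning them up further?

No, I'd use them as they are. A few tails won't matter for cloning a housekeeping gene, because they carry the same genome and will just contribute a little more of the same transcript. Your 96% viability is good, and another gradient would only cost you larvae.

To get on with it:

1. Wash two or three times in PBS to remove the Percoll, and take off as much liquid as you can.
2. Homogenise thoroughly in TRIzol or column lysis buffer, since intact larvae give poor yields. A few thousand is plenty, and you can store the lysate at −80 °C.
3. Extract and DNase treat the RNA, adding glycogen as a carrier if you are precipitating a small amount.
4. Reverse transcribe 100 ng to 1 µg with oligo(dT), then amplify with a proofreading polymerase alongside a no-RT control.
5. Sequence two or three clones to distinguish PCR errors from natural variants.

If you check the RNA on a gel, don't be alarmed by one dominant ribosomal band. Schistosome 28S rRNA has a natural break, and its halves run near the 18S when denatured.

Further cleanup would only be worthwhile for something like comparing expression between cercariae and schistosomula, where tail RNA could skew the result.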